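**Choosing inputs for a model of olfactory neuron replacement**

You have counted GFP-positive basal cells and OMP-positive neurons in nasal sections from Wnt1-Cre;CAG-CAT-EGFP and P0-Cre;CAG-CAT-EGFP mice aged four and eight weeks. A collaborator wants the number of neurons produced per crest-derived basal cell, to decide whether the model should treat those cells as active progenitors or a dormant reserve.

**Likely problem.** Dividing green neurons by green basal cells may give zero even when the lineage includes neurons. Whichever of these drivers is used, CAG-CAT-EGFP can be visible in adjacent cells yet undetectable in postnatal receptor neurons. With ROSA26-lacZ, P0-Cre labels part of that neuronal population. Your model could turn a reporter failure into dormancy.

**Warning sign.** Green basal patches sit below an entirely negative neuronal layer.

**Remedy.** The first two actions matter most.

1. Repeat the P0-Cre cross with ROSA26-lacZ to obtain an independent promoter and insertion site. ROSA26-YFP or Ai14 may serve after validation, but Ai14 also uses CAG.
2. Qualify each reporter twice. Show that it recombines at the stage of Cre activity, adding a control of matching timing for late or inducible drivers. Then use germline-recombined mice to measure the labelled share of each marker-positive cell type at both ages. Unless nearly all are labelled, treat a zero as missing data.
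3. Immunostain for both reporters, amplifying β-galactosidase with tyramide. Set cutoffs on Cre-negative littermates stained alongside.
4. Count throughout the nasal cavity, since a few fields can miss every patch. Keep each animal's fractions separate for each reporter and cell type.
5. Investigate disagreement by genomic PCR of sorted unlabelled neurons. Excision of the stop cassette without signal indicates an expression or detection fault. Lack of excision does not establish lack of Cre.
6. Support the description "crest-derived" with Wnt1-Cre on the qualified reporter, checks for local Cre expression and, ideally, tracing that needs no recombinase.

**What to hand over.** Supply counts only from a reporter validated in both basal cells and neurons. Until then, leave neuronal output unknown.

**Caution.** The discrepancy is qualitative and supplies no correction factor. It does not implicate all CAG lines, and findings elsewhere are mixed, so confirm whether it occurs in your material.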